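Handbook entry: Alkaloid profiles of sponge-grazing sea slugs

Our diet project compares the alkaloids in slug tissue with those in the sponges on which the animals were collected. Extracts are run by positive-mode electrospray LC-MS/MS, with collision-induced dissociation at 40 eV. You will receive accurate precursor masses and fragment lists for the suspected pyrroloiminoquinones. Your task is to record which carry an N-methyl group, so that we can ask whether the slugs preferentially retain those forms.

Never assign a methyl group from loss of •CH₃ (15.0235 Da) or CH₄ (16.0313 Da). Methyl-free pyrroloiminoquinones can give both, apparently by core rearrangement. Narrowing the tolerance cannot help, since the departing formula is the same.

1. Measure mass bias with known compounds, because an offset can distort formula assignments. The two-decimal values here are approximate and may read 10–40 ppm low. The four-decimal values are calculated.

2. Decide the class, because it determines which parent you compare against. HCN and CH₃NO losses suggest unbranched makaluvamines, while CO losses from similarly small compounds suggest damirones. Ions at m/z 249–251 suggest discorhabdins, and 211.04 suggests tsitsikammamines.

3. Seek an extra 14.0157 Da in the precursor and its core-retaining fragments, because a methyl on the core adds CH₂ to both. The protonated makaluvamine core shifts from 188.0818 to 202.0975, and the tsitsikammamine fragment shifts from 145.03 to 159.05.

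4. Account for other substituents, since they also move peaks. Each retained bromine adds 77.9105 Da. An additional carbon may be O-methyl, S-methyl or leftover side chain.

5. Enter "putative N-methyl" when formula and shifted fragments agree, or an N-methyl reference spectrum matches. Enter "putatively unmethylated" when equivalent evidence favours a methyl-free compound, regardless of methyl loss. Leave the rest unassigned so that guesses stay out of the diet comparison.

6. Confirm that these steps distinguish makaluvamine I (methyl-free) from makaluvamine A (N-methyl) on our instrument. The procedure is unvalidated and rests mostly on putative annotations from one instrument and energy. Disregard methyl-loss intensity unless several standards of each kind separate cleanly within the class.

7. Obtain NMR data or match a standard's retention time and spectrum before stating a position, because mass shifts do not locate the methyl.

Expect some gaps. Discorhabdins have no established N-methyl marker, and putative 16,17-dehydro tsitsikammamines lack the listed marker ions.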